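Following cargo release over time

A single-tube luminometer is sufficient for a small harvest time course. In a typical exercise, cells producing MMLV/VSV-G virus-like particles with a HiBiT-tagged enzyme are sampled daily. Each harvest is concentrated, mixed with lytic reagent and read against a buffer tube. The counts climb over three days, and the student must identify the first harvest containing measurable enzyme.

Untagged MMLV/VSV-G particles can themselves yield light in this assay. Rising counts may therefore reflect accumulating particles alone, which neither buffer nor untransfected medium would show. Run about three independent cultures with untagged enzyme in parallel, processing and reading each harvest identically. For buffer-subtracted readings in the linear range, calculate specific signal as tagged reading minus untagged reading multiplied by the tagged-to-untagged p30 ratio. The enzyme is first detected when this difference exceeds three standard deviations of the untagged cultures at that particle input. Faint harvests depend most on this correction.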